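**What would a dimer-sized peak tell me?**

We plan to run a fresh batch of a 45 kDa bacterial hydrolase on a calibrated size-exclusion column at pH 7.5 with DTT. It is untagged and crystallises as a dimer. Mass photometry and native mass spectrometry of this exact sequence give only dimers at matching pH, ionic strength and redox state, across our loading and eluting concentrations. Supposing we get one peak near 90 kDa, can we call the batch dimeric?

**Best answer**

Yes, though inferring identity from a position that agrees with expectations often deserves suspicion. Different species can share a position, and the familiar one gets the credit. A hexamer can emerge where the crystal's tetramer should, and a single cysteine peculiar to one strain can produce such a change in assembly.

That mistake needs a rival assembly that nobody has excluded. Your exact variant already has shape-independent masses over the relevant concentrations, in the relevant redox state, and they show one species. Your column only has to check that the batch behaves accordingly. Run it as planned, pool the peak and call it dimeric, citing the direct measurements for the stoichiometry.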